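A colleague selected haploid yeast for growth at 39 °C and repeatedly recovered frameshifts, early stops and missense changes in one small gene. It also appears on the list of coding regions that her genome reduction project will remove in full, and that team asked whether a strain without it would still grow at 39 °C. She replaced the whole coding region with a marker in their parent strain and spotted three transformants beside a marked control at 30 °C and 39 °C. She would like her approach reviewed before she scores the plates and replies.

Most people would start by knocking out the gene and comparing growth, and here that is the right experiment.

The approach becomes unsafe when a knockout is used to decide whether evolved mutations caused an adaptation. Even early stops and frameshifts may leave some function, and a deletion can behave oppositely under the selecting condition. That question calls for rebuilding the exact alleles in the ancestor. Her team, however, will remove the entire coding region and wants to know the consequence. Complete loss is the question, and she has built the very genotype they intend to use. Reconstructing point mutations would not improve her answer.

She should finish in the ordinary way.

1. Confirm both replacement junctions by PCR in each transformant, and check that the coding sequence is absent. Marker resistance alone could reflect integration elsewhere.
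2. Check that the control comes from the same parent and carries the same marker, so that differences can be assigned to the deletion.
3. Make sure the spots came from cultures at a similar growth stage, adjusted to equal density and diluted in tenfold steps. The control and transformants should share each plate, on the medium the team will use.
4. Read the 30 °C plate for any general growth defect. Then compare colony size and the last dilution showing growth at 39 °C, photographing the strains together.
5. Check that the three transformants agree, and repeat from fresh cultures. A lone outlier suggests a secondary change acquired during transformation.
6. Report whether the deletion grows better than, similarly to or worse than the control. Spots show direction well, but a precise estimate of any cost would need growth curves.

If the deletion grows adequately, the gene can stay on the removal list as far as this temperature is concerned. If it grows poorly, the team should retain the gene. Her design supports either decision, and she can go ahead and score the plates.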